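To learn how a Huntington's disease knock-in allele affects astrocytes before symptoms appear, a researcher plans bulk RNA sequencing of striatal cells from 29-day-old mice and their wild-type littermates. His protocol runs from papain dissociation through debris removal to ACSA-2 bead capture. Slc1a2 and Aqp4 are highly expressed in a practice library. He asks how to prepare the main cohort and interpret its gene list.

Deplete with anti-O4 beads first, and select astrocytes from the unbound fraction.

**1. Why change a protocol that already yields astrocyte transcripts?**

Those transcripts would be prominent even at 60% purity, which is all that direct capture may achieve. Roughly a third of the cells can belong to the oligodendrocyte lineage. If the allele shifts that proportion, their genes will appear differentially expressed.

**2. How is the depletion done, and why does order matter?**

He should block Fc receptors, add anti-O4 beads for 15 minutes in the cold, wash, and load an MS column on its magnet. The effluent and three 500 µL rinses then go forward to ACSA-2 labelling. Adding ACSA-2 beads earlier would strand astrocytes on the column he discards.

**3. Can he then attribute a fall in Mbp to astrocytes?**

He cannot without locating the transcript inside them by in situ hybridization. Purity should approach 85%, but about one cell in twenty may still be O4-positive. These estimates have little replication behind them, so he should pilot both workflows on one suspension and count O4-positive cells in each genotype.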